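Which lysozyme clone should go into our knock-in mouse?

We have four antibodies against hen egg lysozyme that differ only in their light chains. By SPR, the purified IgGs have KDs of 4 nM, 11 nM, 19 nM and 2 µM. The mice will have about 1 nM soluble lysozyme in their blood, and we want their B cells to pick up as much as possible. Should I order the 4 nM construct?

Best answer: Wait, because soluble IgG affinity can misrank B cell receptors, even with monomeric antigen and equal receptor numbers. Express the three nanomolar clones as membrane immunoglobulin in B cells, and gate on matched surface levels using a Fab. Titrate lysozyme from below 1 nM to saturation, wash identically, and divide each background-subtracted signal by its saturated value. Then follow the loss of labeled lysozyme in excess unlabeled lysozyme. Order the clone with the highest occupancy near 1 nM, supported by slow dissociation. Evidence for such reversals is limited, so your favorite may still win.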